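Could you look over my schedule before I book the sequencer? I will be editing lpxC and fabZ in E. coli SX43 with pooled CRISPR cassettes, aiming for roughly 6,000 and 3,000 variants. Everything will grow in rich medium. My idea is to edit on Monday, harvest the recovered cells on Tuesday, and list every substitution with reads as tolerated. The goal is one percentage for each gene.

Passage both pools for about 15 generations beyond recovery before you list anything as tolerated. Some substitutions present on Tuesday will vanish as the cultures grow, and more in one pool than the other, so Tuesday's percentages will sit unevenly above later ones.

Save Tuesday's harvest, dilute repeatedly, and sum log2(final OD/starting OD) until you reach 15. That is a practical stopping point, without being a proven gain in accuracy, since slow but living mutants may drop out too. Report the percentage of designs still detected then, alongside its decline since Tuesday.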